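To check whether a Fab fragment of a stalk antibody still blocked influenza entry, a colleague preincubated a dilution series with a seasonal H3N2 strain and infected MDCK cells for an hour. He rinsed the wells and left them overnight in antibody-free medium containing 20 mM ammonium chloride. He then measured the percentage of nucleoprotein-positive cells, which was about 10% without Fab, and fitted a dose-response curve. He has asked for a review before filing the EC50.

The procedure is sound. Withdrawing a stalk antibody after adsorption understates potency when the readout depends on spread, as multicellular foci do, and in those assays it belongs in the overlay. Here, ammonium chloride prevents the endosomal acidification needed for further rounds of infection. The positive cells therefore reflect entry during the first hour, when Fab was present. He should keep the preincubation, use the usual fit of 100 × (1 − treated percentage / untreated percentage) against log concentration, and file the value as a single-cycle entry EC50.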